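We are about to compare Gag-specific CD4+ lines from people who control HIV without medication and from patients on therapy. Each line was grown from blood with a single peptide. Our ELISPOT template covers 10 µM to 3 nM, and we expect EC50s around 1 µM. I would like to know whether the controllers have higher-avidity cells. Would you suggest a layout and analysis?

Your most useful change is to reach 10 pM. These lines are polyclonal, so controllers could harbor a few exceptionally sensitive clones and still have ordinary EC50s. Those clones keep making spots after the majority falls silent, in a range your template barely enters.

Use roughly threefold steps from 10 µM to 10 nM, followed by 1, 0.1 and 0.01 nM. Assay each line at its first doubling, starting with 30,000 cells per duplicate well and several medium-only controls.

Write into your plan that the primary outcome is the last dilution reaching double the control count, before subtraction. Ask also for about five spots above control and no negative doses on the way down. Apply a Mann–Whitney test, with lines positive at 10 pM tied, and keep EC50 secondary.

Controllers may simply give more spots, which would prolong detection without any gain in avidity. Check specific-cell frequencies and backgrounds, then overlay the curves as fractions of their maxima to see whether a tail remains. This approach has had little validation, so confirm any separation on fresh plates.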